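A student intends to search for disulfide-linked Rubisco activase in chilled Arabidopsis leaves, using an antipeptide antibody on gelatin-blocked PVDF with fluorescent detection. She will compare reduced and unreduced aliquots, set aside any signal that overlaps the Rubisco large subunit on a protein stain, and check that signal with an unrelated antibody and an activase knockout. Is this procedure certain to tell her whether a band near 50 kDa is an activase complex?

The procedure guards against a false assignment, although some outcomes leave the band unidentified. It is needed because omitting reductant strengthens a signal at the position of the Rubisco large subunit (RbcL), just as one would expect of a disulfide complex. Nonspecific antibody binding to RbcL is the probable source, and why reductant should affect that binding is unknown.

Begin with a single reductant-free extract. Add 2-mercaptoethanol to 2.1 M in one portion and the same volume of water to another. Separate the two with empty lanes so that reductant does not spread into the unreduced sample. After transfer, superimpose the antibody image on the total-protein stain. A band on RbcL is provisionally background, whether it is new in the unreduced lane or merely stronger. The overlay establishes position only, and a true complex could run there too.

Next, probe a duplicate blot with an unrelated primary from the same host and the same secondary. Finding the same reductant-sensitive band points to background. A blank blot settles nothing, since cross-reaction may be peculiar to one antibody.

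The knockout is the deciding control. Run it unreduced beside unreduced wild type, with equal amounts of RbcL, because an underloaded lane could make background seem to vanish. If the band remains at full strength, it is off-target. If it weakens, it may combine background with an activase-dependent signal. If it disappears, it depends on activase, which still falls short of showing that activase is in it. That requires independent evidence, such as detection by an antibody to another part of activase, itself checked against the knockout.

The student should go ahead and add this last identification to her plan. She should report a complex only if the band is both absent from the knockout and shown to contain activase.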